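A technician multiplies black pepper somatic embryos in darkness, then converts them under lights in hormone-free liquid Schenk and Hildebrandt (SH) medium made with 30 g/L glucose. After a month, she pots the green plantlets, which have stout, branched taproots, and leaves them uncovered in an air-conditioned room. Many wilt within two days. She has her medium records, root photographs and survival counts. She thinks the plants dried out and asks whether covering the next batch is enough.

**Question 1. How do losses like these arise?**

Plantlets raised in flasks control water loss poorly, so they wilt when dry air removes water faster than their roots supply it. In black pepper, losses can also begin during conversion. Embryos converted in 3% sucrose keep proliferating and give glassier plantlets with weak taproots. Expect to lose about half of those during hardening, even after a rooting passage on charcoal medium. Replacing the sucrose with glucose is the remedy in that case.

**Question 2. Does her conversion medium need changing?**

It does not. She already uses glucose, and the stout, branched taproots show that conversion went well. Rapid wilting in uncovered pots points to drying, just as she thinks. She should keep her medium and cover the plants.

**Question 3. How should she run and assess the next batch?**

She should multiply embryos in darkness on hormone-free SH with 10 g/L sucrose. For conversion, she prepares her usual full-strength, hormone-free liquid SH with 30 g/L glucose, adjusts it to pH 5.8 and autoclaves it at 121°C for 15 minutes. Each 250 mL flask receives 50 mL of medium and about 50 mg of torpedo to cotyledonary embryos. She shakes the flasks at about 25°C under 16-hour days and renews the medium on day 15.

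Around day 30, she pots well-rooted green plantlets directly into equal parts sand and potting soil. Only poorly rooted ones go onto solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal. She covers the pots at once with moistened clear bags and keeps them covered for 15 days at about 25°C and 70% room humidity, with the same day length.

Finally, she multiplies the fraction converted by the fraction surviving to obtain her yield. Nearly all should establish in a controlled room, although greenhouse survival may be lower.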